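A mouse geneticist would naturally assume that destroying pain and temperature neurons with Trpv1-Cre spares position sense, particularly if leg muscles look normal. Yet the driver also marks some position-sensing neurons of the back. Removal by marker endangers every population sharing that marker, including those nobody surveyed.

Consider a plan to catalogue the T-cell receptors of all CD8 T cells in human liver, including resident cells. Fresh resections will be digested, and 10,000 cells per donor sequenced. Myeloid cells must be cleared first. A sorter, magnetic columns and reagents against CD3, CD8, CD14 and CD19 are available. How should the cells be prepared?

Clearing by CD14 would make the geneticist's assumption, with monocytes as the target and T cells as possible casualties. Some liver CD8 T cells display CD14, apparently gained from myeloid contact. They are enriched for residency markers and strong cytokine production, so any clones concentrated among them would be underrepresented. Their frequency varies between donors, and between laboratories, and must be checked locally.

Use the sorter, assigning CD14 a dedicated channel. Block Fc receptors, gate lymphocytes and strict live singlets, dump CD19, and collect all CD3-positive CD8-positive cells. Record each donor's CD14-positive fraction against a fluorescence-minus-one control, confirming that these events match other T cells in size. Retain them even if sequencing finds no CD14 RNA, because acquired protein needs no transcript.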